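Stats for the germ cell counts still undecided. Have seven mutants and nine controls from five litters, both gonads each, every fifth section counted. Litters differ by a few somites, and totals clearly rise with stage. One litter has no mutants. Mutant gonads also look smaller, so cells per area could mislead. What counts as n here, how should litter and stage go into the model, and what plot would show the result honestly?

My n is the embryo, so seven mutants and nine controls, with litter as a block. Sections and gonads are subsamples. I'll sum the counts for each gonad, multiply by five and average the two sides to get one estimated total per embryo. That total is the main outcome, because density could look normal in a smaller gonad that has lost cells. Counting nuclear profiles overestimates numbers, so I'll check that nuclear diameter is similar between genotypes and apply an Abercrombie correction if it isn't.

I'll fit a linear model of log total on genotype, litter and centred somite number, and report the mutant-to-control ratio with its 95% confidence interval. With only five litters, a fixed litter effect is simple and defensible. If somites barely vary within litters, litter already absorbs stage and I'll drop the somite term. A random litter effect is a reasonable sensitivity check, though its variance will be poorly estimated. If mutants lag behind their littermates, I'll report results with and without somites, since adjusting could hide part of the phenotype.

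The litter without mutants stays in. It helps estimate scatter and possibly the stage slope, but the genotype comparison rests on the four mixed litters. I'll refit leaving out each litter in turn to see whether one drives the result.

Gonad size gets its own analysis, with volume estimated as summed section area times the distance between counted sections. Cells per volume can then be a secondary measure, showing whether germ cells fall in proportion to the gonad.

The main plot will show total germ cells on a log axis against somite number, with one point per embryo, colour for genotype and symbol for litter. Beside it I'll put the same points grouped by litter, plus the estimated ratio and its interval, so readers can see whether mutants consistently differ from their own littermates.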